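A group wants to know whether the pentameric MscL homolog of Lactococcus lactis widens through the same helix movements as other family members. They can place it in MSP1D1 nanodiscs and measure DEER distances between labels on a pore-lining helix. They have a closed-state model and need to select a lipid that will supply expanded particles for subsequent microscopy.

A quick test in short-chain lipid could wrongly suggest that this homolog cannot expand in discs. Thickness matching assumes that lipids can settle at their preferred area. A scaffold fixes the total area, so a patch retaining too few molecules would stretch and pull on the protein. This is one unproven explanation for DSPC expanding E. coli MscL while DMPC leaves it closed.

It follows that high-melting DSPC deserves the first attempt. Assemble it at room temperature, withdraw detergent at 4 °C, and treat a DOPC reference identically. Transfer to other homologs is unestablished, so derive a check from the geometry.

Five labels at radius R give separations of 2R sin 36° and 2R sin 72°. Outward movement lengthens both, carrying the measured distribution P away from the simulated closed distribution Q. With each summing to one, their shared weight, Σ√(PQ), falls. Their displacement, Σ|F_P − F_Q|Δr, rises, where F denotes the running sum and Δr the bin spacing. Proceed to microscopy if both changes reproducibly exceed those in DOPC.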